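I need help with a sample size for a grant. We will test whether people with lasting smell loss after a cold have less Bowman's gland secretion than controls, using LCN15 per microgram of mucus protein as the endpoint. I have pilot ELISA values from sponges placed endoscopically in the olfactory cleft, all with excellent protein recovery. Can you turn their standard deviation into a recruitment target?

Settle the collection method first, because your variance may largely reflect how much respiratory mucus each sponge picked up. Good placement and recovery cannot exclude that. A small head-down lavage should give around tenfold higher LCN15 per unit protein, probably by reaching deeper olfactory tissue.

1. Repeat the pilot with participants kneeling, forehead to the floor. Deliver 1 mL of 37°C saline into one nostril, wait one minute, and collect what drains as they stand. Freeze it immediately in liquid nitrogen and transfer it to −80°C.
2. Sponge the opposite cleft for comparison, since the evidence is modest and may not extend to patients.
3. Obtain respiratory mucus with a nostril sponge left for ten minutes. Divide each sample's LCN15-to-protein ratio by the respiratory ratio, and adopt the method with greater enrichment.
4. Use that method's standard deviation, s, and your smallest meaningful difference, d. You need about 16s²/d² people per group for 80% power at two-sided 5% significance.

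Match the groups for age, which alone can lower normalized LCN15 by a third or more.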